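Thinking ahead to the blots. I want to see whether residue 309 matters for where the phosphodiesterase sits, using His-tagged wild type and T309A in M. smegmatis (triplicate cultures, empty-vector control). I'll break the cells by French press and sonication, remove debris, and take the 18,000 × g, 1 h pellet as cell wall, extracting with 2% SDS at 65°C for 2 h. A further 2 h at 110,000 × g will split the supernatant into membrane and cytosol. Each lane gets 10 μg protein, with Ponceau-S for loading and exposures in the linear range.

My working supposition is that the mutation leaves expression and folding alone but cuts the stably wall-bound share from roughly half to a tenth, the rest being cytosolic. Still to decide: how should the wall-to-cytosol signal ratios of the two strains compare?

I'll follow one enzyme molecule through the day. In the living cell it is either attached to the wall or free in the cytosol. At lysis its surroundings are abruptly diluted, and it then spends an hour or more in the first spins. A loosely attached molecule could let go during that time, so I'd be measuring what survives fractionation. But my supposition concerns stably bound protein, which should ride down with the wall fragments. Hot SDS then unfolds and releases it, and the His epitope tolerates that. Its free counterpart waits two more hours in the ultracentrifuge, where cold and protease inhibitors should keep it intact.

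Could a free molecule land in the wall pellet anyway? It could if it aggregated or stayed inside an unbroken cell. With folding unchanged, I have no reason to expect mutant-specific aggregation, and double disruption followed by clearing should leave few intact cells. Carryover would compress the difference: if 5% of the free enzyme pelleted in both strains, a ninefold contrast would become roughly sevenfold. Erasing it would take gross contamination, which a cytosolic marker would reveal.

At loading, my molecule is measured against its neighbours. Ten micrograms represents a different share of the wall extract than of the cytosol, so an even split needn't give equal bands. If the cytosol holds four times as much total protein, the wall signal is boosted fourfold. That factor should be the same in both strains, since one substitution is unlikely to reshape bulk protein distribution, and it cancels between them.

I therefore expect the T309A wall-to-cytosol ratio to be about one ninth of the wild-type ratio, as the underlying split moves from 50:50 to 10:90. The mutant's wall band should be about fivefold weaker and its cytosolic band about 1.8-fold stronger. To recover the actual percentages, I'd multiply each signal per microgram by that fraction's total protein yield.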